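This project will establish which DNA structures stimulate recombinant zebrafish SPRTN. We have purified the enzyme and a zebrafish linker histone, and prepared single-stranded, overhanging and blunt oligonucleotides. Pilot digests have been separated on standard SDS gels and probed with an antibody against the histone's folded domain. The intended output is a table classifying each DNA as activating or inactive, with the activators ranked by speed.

Bands on these blots arise from any molecule retaining the antibody's epitope, including histone that has lost a tail tip. Short blunt duplexes can activate SPRTN mainly to release about 2 kDa from H1's C-terminus, leaving a product easily mistaken for starting material. Unchanged pilot bands will therefore be recorded as inconclusive.

We have not established the preferred end for the zebrafish pair. We will prepare two substrates, each bearing one Cy5 at a different terminus, remove residual dye and adopt the end that is released preferentially.

Reactions will be sampled across two hours and resolved on Tris-Tricine gels without losing the front. Fluorescence will be measured along each complete lane before staining. A DNA will qualify as activating when any product, including the smallest peptide, accumulates beyond both DNA-free and enzyme-free controls. Duplexes will be purified, and a catalytically inactive enzyme will be tested in parallel.

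Full-length signal relative to time zero will be fitted to F(t) = P + (1 − P)exp(−kt), where P is the plateau. Ranking will use k(1 − P), with product sizes and autocleavage tabulated separately.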